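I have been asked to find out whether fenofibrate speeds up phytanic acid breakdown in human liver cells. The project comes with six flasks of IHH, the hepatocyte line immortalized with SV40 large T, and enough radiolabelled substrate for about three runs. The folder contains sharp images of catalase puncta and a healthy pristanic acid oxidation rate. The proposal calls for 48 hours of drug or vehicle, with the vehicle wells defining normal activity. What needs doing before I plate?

First, I should move this assay into HepG2. IHH has no detectable PEX7, which delivers phytanoyl-CoA hydroxylase and other proteins bearing targeting signal PTS2 to peroxisomes. My vehicle wells would already be badly deficient in α-oxidation, and any extra hydroxylase would be stranded in the cytosol. Nothing in that folder excludes this, since catalase uses PTS1 and pristanic acid enters downstream of the blocked step.

Before spending substrate, I'll stain both lines for thiolase and catalase. I want both proteins in dots in HepG2. Dotted catalase with diffuse thiolase in IHH would show the selective defect. It is documented in just one stock, but I'll presume ours shares it until shown otherwise. Then I'll measure phytanic and pristanic acid oxidation in pmol per hour per mg protein, including control skin fibroblasts.

If we add plasmalogens later, those fibroblasts become the model. IHH is markedly depleted there too, and HepG2 can run very low, so ours would first need measuring beside them.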